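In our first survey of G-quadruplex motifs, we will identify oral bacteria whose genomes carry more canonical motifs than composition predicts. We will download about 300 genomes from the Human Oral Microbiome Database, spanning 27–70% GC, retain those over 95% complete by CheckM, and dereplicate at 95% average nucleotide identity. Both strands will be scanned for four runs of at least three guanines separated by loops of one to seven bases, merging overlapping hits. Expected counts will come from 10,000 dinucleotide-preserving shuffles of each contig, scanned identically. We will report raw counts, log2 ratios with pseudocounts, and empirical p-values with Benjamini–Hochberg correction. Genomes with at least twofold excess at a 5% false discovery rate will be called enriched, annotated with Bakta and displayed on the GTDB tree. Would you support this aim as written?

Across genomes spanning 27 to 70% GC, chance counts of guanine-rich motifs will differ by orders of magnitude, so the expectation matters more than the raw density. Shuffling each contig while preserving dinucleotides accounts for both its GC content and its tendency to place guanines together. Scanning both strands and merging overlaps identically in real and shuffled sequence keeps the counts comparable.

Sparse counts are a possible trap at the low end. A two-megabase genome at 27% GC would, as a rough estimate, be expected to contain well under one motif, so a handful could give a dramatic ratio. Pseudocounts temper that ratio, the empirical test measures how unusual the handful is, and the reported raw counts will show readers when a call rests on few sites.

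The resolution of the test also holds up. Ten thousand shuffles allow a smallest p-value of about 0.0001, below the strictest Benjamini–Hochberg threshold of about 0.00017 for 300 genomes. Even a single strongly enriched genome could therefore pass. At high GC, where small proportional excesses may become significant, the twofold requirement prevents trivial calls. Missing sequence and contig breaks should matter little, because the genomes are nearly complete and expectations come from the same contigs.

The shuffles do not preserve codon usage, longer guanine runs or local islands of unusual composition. Codon usage and run length can remain possible explanations for an excess, since the survey claims no mechanism. Local islands, however, are composition itself, the very thing it claims to allow for. What happens when they are averaged over a contig? A motif needs twelve guanines, so a G-rich patch gains far more chance motifs than a G-poor patch loses. Smoothing them lowers the expectation, and an AT-rich genome with a few such patches could easily appear twofold enriched.

The smallest check needs no new data. Reshuffle an apparently enriched genome within short windows and compare the expectations. If the expected count rises to meet the observed one, the excess is shared with the surrounding sequence and does not support enrichment, although the motifs might still function. If the excess remains, it goes beyond composition at that scale, without proving selection.

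The aim is supportable once that check decides the calls. Run the 10,000 dinucleotide-preserving shuffles within 1-kb windows, rejoin them in order before scanning, and require twofold excess at a 5% false discovery rate against this local null across all genomes.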